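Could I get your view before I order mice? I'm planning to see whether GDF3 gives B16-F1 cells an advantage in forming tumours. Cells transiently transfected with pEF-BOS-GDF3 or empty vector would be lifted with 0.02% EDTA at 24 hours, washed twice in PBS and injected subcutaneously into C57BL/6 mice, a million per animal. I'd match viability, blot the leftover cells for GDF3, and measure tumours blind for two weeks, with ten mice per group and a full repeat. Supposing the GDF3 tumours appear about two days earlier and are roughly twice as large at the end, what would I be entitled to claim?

The first thing I wonder about is how long the GDF3 lasts. The plasmid will be diluted as B16-F1 cells divide, so expression should be strongest around injection and largely gone during the second week. Would that undermine the result? It would if you were claiming that GDF3 continuously drives established tumours, but your question concerns tumour formation, and the first few days are when injected cells die or take hold. An advantage gained then can persist after the protein disappears.

I can check that against the numbers. If these tumours double in volume roughly every two to three days, a two-day head start gives about a 1.6- to 2-fold difference later, with no lasting change in growth rate. Your two observations therefore fit one early effect, and fading expression is more likely to limit that effect than to create it.

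Next I ask whether the groups could simply start with different numbers of healthy cells. It would take something approaching a twofold difference in the effective inoculum. Both groups receive plasmid, transfection reagent and the same EDTA lift and washes, and you are matching viability, so a handling difference that large recurring in a full repeat seems unlikely.

I would go ahead and order the mice. With that result and a positive blot, you could claim that transient GDF3 overexpression gives B16-F1 cells an advantage in forming subcutaneous tumours in C57BL/6 mice, with onset about two days earlier and roughly double the size at two weeks, relative to empty vector. I would describe it as consistent with improved early establishment. It would not show sustained faster growth, a requirement for endogenous GDF3, or whether the protein acts on the tumour cells or the host.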